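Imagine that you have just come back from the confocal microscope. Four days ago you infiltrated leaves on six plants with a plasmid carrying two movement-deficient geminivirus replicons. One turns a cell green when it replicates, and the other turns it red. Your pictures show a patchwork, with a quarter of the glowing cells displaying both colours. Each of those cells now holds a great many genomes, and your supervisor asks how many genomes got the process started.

You might reason that one plasmid means equal colours, put the double fraction into λ = 4 artanh(f), and answer "about one". But arriving together does not make replicons equally likely to start. If one colour rarely founds, you get few doubles, just as you would with a tight bottleneck. Why linked replicons can behave this way is unsettled, so measure your own balance.

First, count three classes in every repeat: green-only, G, red-only, R, and both, B. For practice, suppose they are 50, 700 and 250.

Second, ask what fraction of red-positive cells lack green. That is the Poisson zero term, exp(−λg), so λg = ln(1 + B/R), here 0.31. Likewise, λr = ln(1 + B/G), here 1.79. Add them and λ is 2.1. Your first answer lost half the founders! Green's share, p = λg/λ, is about 15%. Don't get that share by comparing all green cells with all red cells, because you will understate the skew.

Third, if your repeats agree on λ, fit it jointly while giving each its own p. The chance that a glowing cell is green-only is Pg = (exp(pλ) − 1)/(exp(λ) − 1). Swap in 1 − p to get Pr, and maximise G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr), summed over repeats.

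Fourth, bootstrap entire plants. Those few green-only cells limit your precision, and without any you would have no upper bound. Report p, λ and the mean per glowing cell, λ/(1 − exp(−λ)), here 2.4.

Finally, don't be impressed by a perfect fit, since two parameters guarantee one for a single sample. Verify co-delivery with non-replicating reporters, try separate plasmids, and change the inoculum tenfold. If λ holds steady, delivery is unlikely to be limiting. And remember that we assumed independent Poisson founders that stay in their cells. We have estimated an average of the lineages we can see, and some cells will have more.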